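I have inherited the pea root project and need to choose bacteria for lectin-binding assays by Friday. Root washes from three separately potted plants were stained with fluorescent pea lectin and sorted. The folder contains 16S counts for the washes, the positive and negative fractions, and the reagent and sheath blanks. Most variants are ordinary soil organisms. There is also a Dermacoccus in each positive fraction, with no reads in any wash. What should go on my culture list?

The standard clean-up would remove everything missing from the washes, but it would confuse being undetected with being absent. Concentrating rare cells is what the sorter was there to do. I am tempted to dismiss Dermacoccus as something from the handler's skin, although a cell introduced that way could still have been collected because it bound pea lectin.

I therefore need two lists. Well-measured variants get enrichment scores. Variants that recur only after sorting get none, since I would have to invent their starting abundance. I will demote any that are comparably abundant in blanks or in negative fractions of the same cell count, as kit DNA could explain their recurrence.

Then I will grow candidates from both lists, covering every species an ambiguous variant matches. I will run unstained cells and a lectin titration spanning the sorting concentration, with and without competing mannose. Staining that cannot be blocked is nonspecific. No staining is inconclusive, because glycans change with strain and medium. If Dermacoccus binds, I will still need targeted qPCR on the original material before placing it on the roots.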